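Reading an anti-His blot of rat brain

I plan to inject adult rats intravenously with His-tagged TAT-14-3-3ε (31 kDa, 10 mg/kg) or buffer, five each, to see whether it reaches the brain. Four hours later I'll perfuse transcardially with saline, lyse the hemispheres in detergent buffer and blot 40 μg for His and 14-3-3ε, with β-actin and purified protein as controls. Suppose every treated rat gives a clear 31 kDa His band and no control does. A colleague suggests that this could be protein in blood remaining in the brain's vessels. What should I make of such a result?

I can put rough numbers on the blood explanation. A dose of 10 mg/kg in about 40 ml/kg of plasma starts near 250 μg/ml. Brain holds about 10 μl of plasma per gram, and a reasonable perfusion should leave a tenth of that or less. A 40 μg lane represents about 0.4 mg of tissue, so it would contain at most around 0.4 nl of plasma. That carries about 100 pg even with no clearance. After four hours of tissue uptake and elimination, I would expect a few picograms, whereas a clear anti-His band usually takes hundreds of picograms to nanograms. Blood would need both poor perfusion and unusually slow clearance to explain all five rats.

I take protein held by the vessel walls more seriously. TAT binds cell surfaces and is endocytosed, so some could remain on or in endothelium after a saline flush. That share could be substantial, and a hemisphere lysate cannot separate it. It limits what I can say about location, although it would still be protein retained by the tissue.

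I would read the result as good evidence that apparently full-length fusion protein reaches the brain and is present at four hours, with leftover blood an unlikely explanation. Comparing the band with diluted terminal plasma would check my arithmetic cheaply. To claim specifically that it crosses the blood–brain barrier or enters neurons, I would add capillary depletion or His staining alongside vascular and neuronal markers.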